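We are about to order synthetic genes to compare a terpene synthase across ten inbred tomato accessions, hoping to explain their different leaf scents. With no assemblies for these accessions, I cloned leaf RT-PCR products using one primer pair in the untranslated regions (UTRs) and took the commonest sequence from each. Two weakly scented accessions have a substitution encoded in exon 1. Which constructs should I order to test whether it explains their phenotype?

Hold the order until a second forward primer has confirmed what these plants express. An inbred accession can carry duplicate first exons that share the remaining exons. If their 5′ UTRs amplify unequally, your substituted form could dominate the clones while the leaf mostly makes the ordinary transcript. You would then assay a minor form.

Return to all ten leaf cDNAs. Run separate reactions with two non-overlapping 5′ UTR primers, one near the start codon and one farther out, keeping the reverse primer constant. Clone products of every size and sequence roughly twelve per reaction. Compare the tallies, including rare coding variants and their attached UTRs.

Where both support one sequence with no recurring alternative beyond splice variants, order it. Elsewhere, sequence the genomic locus and upstream region, trace each form to a copy or allele, and order every confirmed form. Use 5′ RACE from a shared exon to learn which prevails in leaves.

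Finally, test suspected loss of function by complementation, because an intact expressed coding sequence does not guarantee gene activity.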